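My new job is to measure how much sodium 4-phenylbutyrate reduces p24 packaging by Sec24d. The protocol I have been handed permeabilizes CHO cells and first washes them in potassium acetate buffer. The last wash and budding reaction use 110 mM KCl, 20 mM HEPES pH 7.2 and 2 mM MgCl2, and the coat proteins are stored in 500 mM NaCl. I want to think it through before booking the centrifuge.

Seeing acetate in a B-site experiment reminds me of the human Sec24a crystals. When they are grown in 500 mM acetate, it occupies the arginines that recognize p24-type signals and 4-phenylbutyrate. The worry for budding is unproven, but a reaction containing over a hundred millimolar acetate might capture less cargo and show less of the drug's effect.

For that to happen, acetate would have to be present while the coat is choosing cargo. Here it appears only during permeabilization and the first wash. The last wash removes it, the reaction is in KCl, and the protein stocks bring in NaCl. By the time I add Sec24d and drug, the possible competitor is gone. I would gain nothing by reworking the early steps.

I will set up the normal pairs of 10 mM drug and 10 mM NaCl, add no-coat controls, and correct p24 for vesicle yield using syntaxin 5. I can book the centrifuge and run the protocol as it stands, including the acetate permeabilization.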